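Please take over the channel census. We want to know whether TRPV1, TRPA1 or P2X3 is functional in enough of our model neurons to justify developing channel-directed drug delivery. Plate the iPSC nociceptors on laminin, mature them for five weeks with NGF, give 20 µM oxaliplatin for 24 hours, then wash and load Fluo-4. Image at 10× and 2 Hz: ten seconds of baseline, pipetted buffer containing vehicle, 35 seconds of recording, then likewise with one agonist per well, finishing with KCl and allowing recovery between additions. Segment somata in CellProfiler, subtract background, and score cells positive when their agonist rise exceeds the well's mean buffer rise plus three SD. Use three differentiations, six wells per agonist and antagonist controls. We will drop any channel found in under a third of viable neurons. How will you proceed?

Because a low count eliminates a target, we should ask what could make a working channel look silent. P2X3 currents fade within a fraction of a second, but the resulting somatic calcium signal lasts seconds, so 2 Hz should catch it. A roughly 20 micrometer soma is adequately sampled at 10×. Separate wells prevent cross-desensitization between agonists, and KCl identifies neurons that remain excitable after oxaliplatin.

The buffer addition needs more thought. Pipetting produces shear, and sensory neurons can answer it with real calcium transients. Suppose, purely for illustration, that a fifth of the cells rise by twice their baseline fluorescence while the others stay flat. The mean rise is 0.4 and the standard deviation is 0.8, putting our cutoff at 2.8. Genuine agonist responses might be roughly 0.5 to 3 on that scale, with Fluo-4 saturating not far above. A minority of mechanically responsive cells could thus set a bar that most true responders miss. Antagonists would not reveal this, because they cannot recover responses already scored negative.

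The same disturbance can also release ATP. Nanomolar concentrations can desensitize P2X3, and recovery can take ten minutes or more, whereas calcium may settle within a minute. A trace that has returned to baseline therefore need not mean that the receptors are ready. This risk is less certain, but it has the same source and also pushes us toward dropping a useful channel.

I would proceed with two changes, since I am fairly confident that pipetting risks an undercount, though its size depends on these cultures. First, we deliver vehicle and agonists by switching lines under gentle, continuous perfusion, with rapid exchange and an initial settling period of roughly fifteen minutes. Second, we confirm in a small pilot that the vehicle-derived cutoff sits near baseline noise and well below the KCl response, adjusting flow until it does. We then run the census and apply the one-third rule.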